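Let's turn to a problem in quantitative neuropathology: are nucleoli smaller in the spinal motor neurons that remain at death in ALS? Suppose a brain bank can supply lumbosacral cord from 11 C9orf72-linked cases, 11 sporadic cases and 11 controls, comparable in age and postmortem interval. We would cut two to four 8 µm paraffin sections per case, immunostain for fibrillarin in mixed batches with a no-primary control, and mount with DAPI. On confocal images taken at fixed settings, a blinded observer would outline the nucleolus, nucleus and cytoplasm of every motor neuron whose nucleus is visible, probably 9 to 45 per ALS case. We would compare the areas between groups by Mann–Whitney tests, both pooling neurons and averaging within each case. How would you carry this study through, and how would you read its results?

Sectioning deserves attention first. An 8 µm slice can contain a motor neuron's nucleus while missing or grazing its nucleolus. Missing nucleoli should not count as zero, and short confocal stacks should identify those whose widest plane lies within the section. Residual truncation should modestly compress a difference.

Tissue preparation also matters. Prolonged formalin fixation masks fibrillarin, and dim staining can shrink a traced outline. This would need to differ systematically between groups, so fixation times should be compared and antigen retrieval standardised. Paraffin shrinkage is shared, while autofluorescent lipofuscin is cytoplasmic and should not confuse an intranuclear outline.

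Pooling neurons, however, treats related cells as independent and overweights cases with many survivors, exaggerating significance. The planned case averages avoid this.

The study can proceed with case means as the primary analysis, comparing each ALS group with controls and leaving pooled data descriptive. Lower case means would support smaller nucleoli in surviving neurons. Comparison at similar nuclear and cytoplasmic areas would then distinguish a disproportionate nucleolar change from general atrophy or loss of the largest cells. Neither result would establish that shrinkage precedes or causes neuronal death.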